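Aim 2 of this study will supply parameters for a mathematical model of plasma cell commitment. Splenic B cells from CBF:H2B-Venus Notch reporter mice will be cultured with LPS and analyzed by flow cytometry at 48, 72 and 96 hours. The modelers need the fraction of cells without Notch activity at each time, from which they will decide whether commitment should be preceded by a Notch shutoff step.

The Venus-low fraction will not serve as that parameter. Division dilutes H2B-Venus, and in these cultures, cells further along plasma cell differentiation are more often dim even at equal division number. Raw percentages could therefore build a false shutoff into the model.

We will load a division dye before plating and compare time points within the same dye peak and CD138 level. We will also stain dim and bright fractions for the endogenous Notch target Hes1. Dim cells retaining Hes1 will enter the model as target-expressing, and only those low for both will enter as candidates for shutoff.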